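A mouse with a compressed spinal cord takes short, wide steps, and a hasty observer calls it weak. Yet such animals can outswim others that walk better. They are more sensitive to pain, and probably guard their paws, so gait can rank motor ability backwards.

Budding yeast invites a similar mistake. A mutant that gains little volume before committing to division seems to have lost a brake. But gain depends on growth rate as well as waiting time, so a slow grower with normal timing looks the same. Both measures answer to a second trait.

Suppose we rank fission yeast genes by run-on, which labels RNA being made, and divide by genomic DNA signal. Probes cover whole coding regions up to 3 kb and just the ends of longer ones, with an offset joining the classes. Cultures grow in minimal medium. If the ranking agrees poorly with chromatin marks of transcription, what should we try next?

Like the mice and mutants, these genes differ in something besides the property being ranked, and a score sensitive to it will shuffle them. Here the counterpart of pain or growth rate is length. On a budding yeast array, normalized run-on falls with length more steeply than polymerase occupancy measured by chromatin immunoprecipitation (ChIP). Short genes rank too high, and an offset leaves that slope intact.

In fission yeast this is a suspicion, so obtain coding-region Pol II ChIP from the same medium. Convert both assays' log2 values to z-scores, and fit smooth curves against length separately for each probe design. If the curves coincide, look elsewhere. If run-on falls faster, take the run-on curve minus the ChIP curve at each gene's length, subtract that from its run-on z-score, and rank again.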